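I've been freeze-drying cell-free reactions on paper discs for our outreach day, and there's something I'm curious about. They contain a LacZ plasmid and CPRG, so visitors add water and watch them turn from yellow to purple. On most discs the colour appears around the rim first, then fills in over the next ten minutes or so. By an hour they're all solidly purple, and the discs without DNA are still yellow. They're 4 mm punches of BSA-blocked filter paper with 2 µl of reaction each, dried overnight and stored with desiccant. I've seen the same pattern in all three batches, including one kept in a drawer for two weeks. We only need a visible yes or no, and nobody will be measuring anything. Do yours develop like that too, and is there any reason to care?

Rim-first colour is normal for reactions dried on paper, and there's no reason to care for a yes or no demonstration. Your positives all turn purple, your negatives stay yellow, and the result has held across three batches and two weeks in a drawer, so I'd leave the recipe alone.

The likeliest explanation is that the reagents end up slightly concentrated at the edge. Liquid spreading through the paper carries dissolved material outwards, both when you spot the reaction and when you rehydrate it, and faster evaporation at the rim adds to the effect, much as in a coffee ring. The edge therefore reaches a visible colour first. The centre catches up because LacZ keeps converting CPRG until the whole disc looks equally dark. It would only matter if you wanted to compare intensities at early times.

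A few things will help on the day:

- Rehydrate with about 2 µl, matching the original volume. An ordinary dropper delivers ten times that or more and can dilute the reaction enough to stall it, so a fixed-volume pipette is ideal for visitors.
- Cover the wet discs, because such a small volume dries quickly in an open room. A Petri dish with damp tissue around the edge, clear of the discs, works well.
- Allow extra time if the venue is cooler than where you tested them. An incubator or warm pad at 30 to 37°C will speed things up.
- Pack the discs in small, light-tight bags with desiccant and open them as needed, so the whole stock isn't taking up moisture all day.
- Start a positive and a no-DNA disc every half hour or so, and display them on white card so that people who can't wait still see the result.

You can even use the pattern by telling visitors to watch the edge for the first hint of purple.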